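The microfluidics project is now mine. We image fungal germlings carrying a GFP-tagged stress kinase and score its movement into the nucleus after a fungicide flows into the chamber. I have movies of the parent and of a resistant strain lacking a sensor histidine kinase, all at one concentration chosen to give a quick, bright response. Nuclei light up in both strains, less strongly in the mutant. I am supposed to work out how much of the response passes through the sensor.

A mutant that grows through a drug can still signal in response to it, because a large excess may reach the pathway without the sensor. That holds for movies as much as for blots. My mutant-to-parent ratio could therefore badly understate the sensor's role at lower exposure.

I need the concentration that cuts parental growth by 90%, ideally in these chambers, and I will divide our imaging dose by that IC90. Next I will perfuse both strains with vehicle and roughly 1, 10 and 100 times the IC90, holding germling age, medium and timing fixed. My answer will come from the lowest doses that give clear nuclear entry in the parent, with the range stated. I cannot assume where a bypass starts, or that one exists.

Resting nuclear signal may differ, so I will compare against both matched vehicle and untreated parent. A sorbitol pulse will test whether unresponsive germlings can still signal. Parallel cultures will supply phosphorylation, transcript and growth measurements. If only the top dose activates the mutant, I will try downstream deletions there.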